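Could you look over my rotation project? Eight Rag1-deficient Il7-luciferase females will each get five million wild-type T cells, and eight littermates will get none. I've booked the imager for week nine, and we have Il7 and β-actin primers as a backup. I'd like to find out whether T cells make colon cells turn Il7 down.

Use the primers on every colon you image, and save an adjacent piece for histology. Expect a thinner wall and less light, but slightly higher Il7/β-actin. Other labs' results are mixed, so see whether that holds in your week-nine mice. Imaging gives overall output and qPCR gives relative abundance, which means neither shows that individual cells turned Il7 down. Add two validated reference genes, since it's still unclear whether the rise comes from β-actin, cell proportions or expression itself. Plot light, mRNA and epithelial measurements in separate panels, and leave out any per-cell claim.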